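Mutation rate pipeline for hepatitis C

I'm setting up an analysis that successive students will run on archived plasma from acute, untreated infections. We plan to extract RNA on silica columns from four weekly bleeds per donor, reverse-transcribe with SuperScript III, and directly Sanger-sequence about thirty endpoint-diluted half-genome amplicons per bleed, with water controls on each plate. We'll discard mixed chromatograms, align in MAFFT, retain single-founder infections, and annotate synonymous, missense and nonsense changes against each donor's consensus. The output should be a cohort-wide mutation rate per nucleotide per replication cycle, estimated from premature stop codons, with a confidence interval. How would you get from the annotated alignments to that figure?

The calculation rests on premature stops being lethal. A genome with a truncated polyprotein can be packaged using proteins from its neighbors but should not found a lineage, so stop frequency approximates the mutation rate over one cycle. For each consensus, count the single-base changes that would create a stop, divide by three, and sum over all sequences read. That gives the denominator, but what belongs in the numerator if lethality is imperfect? Neighbors that supply packaging proteins might also keep a defective genome going. One mutation could then appear in several sequences, even in successive bleeds, and counting each would inflate the rate. With so few stops expected, a handful of copies would matter.

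Can copies be told from independent events? A half genome offers roughly 500 stop-creating substitutions. At a plausible rate of three per 100,000 bases, a donor's 120 sequences should hold about 0.6 new stops in all, and the chance of two matching in position and substitution is well under one in a thousand. Barring a hotspot, a repeat within a donor is therefore much better explained by common descent. Merging repeats loses almost nothing if stops never persist, and protects the estimate if they do.

I would pool all four bleeds per donor and count each identical stop once, keeping different donors separate. Screen first for G-to-A editing hotspots at tryptophan codons and analyze any such sites separately. Divide the event count by the total above, with every sequence retained in it, and give an exact Poisson interval. The figure may still run high, since single stops can be inherited or come from reverse transcription.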